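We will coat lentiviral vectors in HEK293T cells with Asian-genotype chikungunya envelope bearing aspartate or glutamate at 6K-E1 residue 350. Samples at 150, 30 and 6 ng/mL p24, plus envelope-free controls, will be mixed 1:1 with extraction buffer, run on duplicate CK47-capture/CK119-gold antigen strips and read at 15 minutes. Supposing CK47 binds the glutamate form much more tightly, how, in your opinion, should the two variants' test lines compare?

I start with what the strip needs: E1 must be held by CK47 and bound by CK119-gold at the same time. Capture happens during a brief passage across the line, so a much weaker CK47 interaction should leave much less gold there.

However, I am matching samples by p24 while detecting envelope, and errors cancel only if both preparations carry similar E1 per unit of capsid. Could the substitution change incorporation? If glutamate increased it, I would see a stronger line even with equal recognition. If aspartate increased it, the affinity difference would be partly hidden. To erase a large binding advantage, though, the aspartate preparation would need a comparably large antigen excess, and to mimic a one-step shift in this dilution series would take about fivefold. Aspartate and glutamate have the same charge, differ by one methylene group and both occur naturally here. That can matter greatly at an antibody contact, but is unlikely to alter assembly so much in the same envelope background. My rough expectation is variation within twofold. An E1 blot with an antibody indifferent to this residue would confirm it.

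I also wonder whether saturation could conceal the difference. The highest input might compress the contrast, but the series spans 25-fold, and both variants receive the same buffer dilution and reading time. It is unlikely that weak and tight capture would look alike throughout.

I therefore expect the glutamate variant to give clearly stronger test lines at matched p24 and to remain detectable at lower input. The aspartate variant should be faint or negative, with its best chance of a line at 150 ng/mL. Both may be blank at 6 ng/mL, since p24 does not predict the absolute detection limit. Envelope-free samples should show only the control line.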